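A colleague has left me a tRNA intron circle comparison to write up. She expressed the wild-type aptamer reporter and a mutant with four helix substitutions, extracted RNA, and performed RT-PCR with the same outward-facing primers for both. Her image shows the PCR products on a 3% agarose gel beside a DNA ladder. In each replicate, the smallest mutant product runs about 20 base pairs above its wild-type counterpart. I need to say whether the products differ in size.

I would distrust a shift if these bands were intact RNA circles in urea, where a few substitutions can slow migration with no change at the junction, possibly through folding or modification. These bands, however, are linear double-stranded DNA, which carries over neither the RNA's fold nor its modified bases. Ordinary sizing applies. I will plot log ladder size against migration distance, interpolate both bands, and report that the mutant amplicon is roughly 20 base pairs longer. Routine sequencing will then show where the extra bases came from.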